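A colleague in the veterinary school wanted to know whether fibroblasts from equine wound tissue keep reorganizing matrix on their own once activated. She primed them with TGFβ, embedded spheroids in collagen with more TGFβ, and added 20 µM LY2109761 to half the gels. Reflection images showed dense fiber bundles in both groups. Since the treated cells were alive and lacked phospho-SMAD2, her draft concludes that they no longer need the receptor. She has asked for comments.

Most people would first check target inhibition and viability, as she did, but both checks can pass while the drug causes the bundling. In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM, yet around 20 µM it induces remodeling through MEK–ERK, even without added TGFβ. Her dose could have erased the whole inhibitory effect.

The priority is to repeat the collagen assay at 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. She should add drug 90 minutes before ligand and match DMSO at 0.2% or less. Inhibition is (T − D)/(T − C), using the signals for TGFβ (T), TGFβ plus drug (D) and vehicle (C). A dip followed by a rebound, with drug-only gels above vehicle, would implicate the compound.

She should then use the lowest dose that silences SMAD and reduces bundling without raising the phospho-ERK to total ERK ratio or killing cells. The evidence comes from one human culture system, so horse cells may differ. Her conclusion should wait for their own curve.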